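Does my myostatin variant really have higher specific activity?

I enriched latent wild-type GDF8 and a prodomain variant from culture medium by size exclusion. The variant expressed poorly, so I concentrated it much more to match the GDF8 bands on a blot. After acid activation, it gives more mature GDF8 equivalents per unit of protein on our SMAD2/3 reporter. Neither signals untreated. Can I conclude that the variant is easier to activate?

**Best answer:** Your readings combine GDF8 with any host activity that acid unmasks, and concentrating the variant also concentrated its contaminants. Untreated controls miss latent background.

Reassay both below saturation, with and without 100 nM GASP1, a selective GDF8/GDF11 blocker, checking that it silences your standard. Convert to concentrations, subtract blocked from unblocked and multiply by dilution. Compare only that activity per unit of GDF8.

Background is not well characterized, so check each remainder against equally concentrated, identically purified, acid-treated empty-vector medium. Then confirm GASP1-sensitive activation without acid, using reporters expressing the protease TLL2.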